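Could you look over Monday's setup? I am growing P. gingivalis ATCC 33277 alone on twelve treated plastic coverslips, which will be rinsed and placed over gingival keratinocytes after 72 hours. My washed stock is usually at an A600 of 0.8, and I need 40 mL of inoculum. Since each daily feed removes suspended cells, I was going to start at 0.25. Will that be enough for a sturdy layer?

Seed at an A600 of 0.01, using 0.5 mL of your stock in 39.5 mL of pre-reduced medium. That is enough to establish a biofilm even when you replace three-quarters of the medium daily. Compensating for feeding losses with extra cells can backfire, because dense inocula may leave little or nothing attached.

This trend rests on one laboratory's unquantified experience, so seed spare coverslips at 0.25 and compare crystal violet staining after rinsing. If wells turn cloudy but coverslips stay bare, reduce the inoculum before you consider raising it.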